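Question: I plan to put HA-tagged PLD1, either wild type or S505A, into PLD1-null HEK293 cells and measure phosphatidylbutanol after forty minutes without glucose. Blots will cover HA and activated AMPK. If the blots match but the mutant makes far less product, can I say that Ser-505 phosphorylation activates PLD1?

Best answer: Your design never tests what the mutant is supposed to retain. A residue can support several things, and losing them together inflates the importance of the one you had in mind. For instance, replacing a cysteine in bacterially made AMPK also removes a phosphate elsewhere, by an uncertain route, so working enzyme can appear deaf to drugs. In your case, broken catalysis would pass for blocked activation, even with perfect blots. So no, you couldn't.

S505A reportedly has no basal activity. Evidence is sparse, but S505Q retains it and cannot be phosphorylated there, so switch to that. Add fed cells and empty vector, and establish that the mutant matches wild type at rest before interpreting starvation. For untested sites, clone alanine and glutamine together and choose by measured resting activity.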